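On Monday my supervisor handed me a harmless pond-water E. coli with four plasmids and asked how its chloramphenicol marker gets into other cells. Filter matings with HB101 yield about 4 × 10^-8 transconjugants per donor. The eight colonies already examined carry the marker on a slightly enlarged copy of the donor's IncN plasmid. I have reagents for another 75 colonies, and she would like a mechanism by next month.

Typing 75 more HB101 colonies is the routine move, but it would only reveal what HB101 recovers. At such low frequencies, another recipient, even another recA⁻ one, might yield fusions instead of these apparent transpositions. I'll take 25 each from parallel matings with counterselectable HB101, DH5α and E. coli C, scoring the marker and all four replicons. Reports conflict, so I need to see whether my recipients actually differ.

Each product then gets transformed into one plasmid-free host for re-mating. A leap in frequency would point to rearrangement as the original bottleneck.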